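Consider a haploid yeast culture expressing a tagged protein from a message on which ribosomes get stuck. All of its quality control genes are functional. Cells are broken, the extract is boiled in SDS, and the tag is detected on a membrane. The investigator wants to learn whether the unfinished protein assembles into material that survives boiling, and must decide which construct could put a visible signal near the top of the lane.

The design follows from what must happen before that signal appears.

First, the chain must escape Ltn1, which ubiquitylates lysines. We therefore replace all lysines with arginine, favouring addition of aggregation-promoting alanine-threonine (CAT) tails by Rqc2.

Second, enough tailed protein must build up. Lysine removal does not ensure this, because it can also lower the carrier's abundance. Lysine-free GFP accumulates poorly and, when stalled by rare arginine codons, acquires tails without showing aggregates in plain extracts. We therefore choose a tolerant carrier, HA-tagged Protein A ZZ. To test tolerance independently of stalling, we compare stop-terminated versions with and without lysines and require similar bands.

Third, stalling must not add lysines, as translating poly(A) would. We therefore follow ZZ with a hammerhead ribozyme and in-frame GFP, without a stop, so ribosomes halt at the cleaved end.

Finally, aggregates must reach the membrane, so we clear at about 1,000 g for five minutes and blot the stack as well.

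This combination yields a conspicuous slow smear above the tailed chains. The reasoning does not prove each element's contribution, so pilot any substitution.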